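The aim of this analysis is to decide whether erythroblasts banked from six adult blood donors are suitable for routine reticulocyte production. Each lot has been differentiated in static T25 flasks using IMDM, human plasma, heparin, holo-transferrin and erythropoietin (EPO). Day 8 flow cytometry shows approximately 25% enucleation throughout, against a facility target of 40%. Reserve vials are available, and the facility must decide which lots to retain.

No lot will be rejected until it has been tested in human plasma-like medium (HPLM). Applying the target to existing results could discard good cells, because IMDM can depress day 8 enucleation about twofold even with plasma present. HPLM is also expected to increase cell numbers. Support for this comes from a single laboratory, so each lot will serve as its own control.

Each thawed lot will be divided between HPLM and IMDM at one density. Both media will contain EPO (3 U/mL), holo-transferrin (500 µg/mL) and human serum (2%), and will be replaced on days 3 and 6.

The primary outcome will be day 8 yield, defined as viable cell count × enucleated fraction ÷ cells seeded. Enucleated cells will be identified as CD235a-positive and DRAQ5-negative, with cytospin confirmation. Counts will exclude extruded nuclei smaller than about 7 µm.

Within-lot yield differences will determine the production medium, and the target will be applied in that medium. Lots not yet retested will be recorded as "day 8, IMDM, base likely limiting." Passing will not establish deformability, oxygen binding or survival in vivo.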